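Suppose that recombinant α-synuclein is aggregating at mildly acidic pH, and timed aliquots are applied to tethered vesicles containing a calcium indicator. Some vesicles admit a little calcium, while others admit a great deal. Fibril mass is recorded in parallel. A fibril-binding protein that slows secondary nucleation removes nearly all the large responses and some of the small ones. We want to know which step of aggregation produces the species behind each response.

Most people would subtract the inhibited signal from the control and call the difference secondary. To see why that fails, write oligomer abundance O as

dO/dt = k₁m^p + k₂m^q·M − k₃O.

Here m is free monomer, M is fibril mass, and p and q are reaction orders. The terms describe primary formation, secondary formation and loss. The assay reports S = fO, where f represents detectable activity per oligomer. An inhibitor can lower k₂, f or both, and subtraction confuses them. Lowering k₂ leaves the primary term intact, whereas lowering f can erase even a wholly primary population.

We therefore need other tests, applied separately to large and small responses. Early on, M is tiny, so substantial production suggests the primary term. Adding about 2% seeds supplies M immediately and favours secondary products. A chemically unrelated inhibitor should reduce those products and is unlikely to share the effect on f. Adding the original protein to preformed aggregates tests for action after formation.

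Assign origins only when these agree. This reasoning is supported by Aβ42 work, so α-synuclein needs every check.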